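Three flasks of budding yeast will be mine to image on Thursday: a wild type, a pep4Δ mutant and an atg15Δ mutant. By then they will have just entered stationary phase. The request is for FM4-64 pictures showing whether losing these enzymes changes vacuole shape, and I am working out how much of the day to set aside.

At that culture age, the half-hour chase I use for growing cells would leave dye on its way to the vacuole, resembling fragments. I need about 3 hours for wild type. Both mutants are slower and often unfinished by then, so I will first try 3, 4 and 5 hours for each and keep the shortest chase whose rims match transmitted light. Staggered pulses will keep imaging ages equal. These times are only rough guides, so if labelling stays incomplete, I will say how often and locate vacuoles by transmitted light.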